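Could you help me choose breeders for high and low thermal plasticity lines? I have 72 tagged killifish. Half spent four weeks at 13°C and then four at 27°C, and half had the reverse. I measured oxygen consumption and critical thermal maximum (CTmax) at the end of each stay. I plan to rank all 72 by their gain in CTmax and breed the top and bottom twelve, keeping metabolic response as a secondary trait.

Rank within each order group, or your low line may simply collect the fish that went warm first. After a month in the cold, such killifish can retain about 1°C of extra CTmax and a lowered metabolic rate. Earlier cold seems to leave warm readings alone, so balancing orders only halves the average bias and leaves the ranking distorted.

1. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolism and adding tank effects if replicated.
2. Contrast the orders separately at 13°C and 27°C, with confidence intervals. A gap confined to 13°C suggests carryover, in which case take the founders' mean response from first-period data.
3. Calculate warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism.
4. Choose the six highest and six lowest CTmax responders from each order group.

Test all offspring cold first, keeping constant-temperature controls to reveal time and retesting effects. These precautions are reasoned from limited evidence, so let your own contrasts show how much history matters.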